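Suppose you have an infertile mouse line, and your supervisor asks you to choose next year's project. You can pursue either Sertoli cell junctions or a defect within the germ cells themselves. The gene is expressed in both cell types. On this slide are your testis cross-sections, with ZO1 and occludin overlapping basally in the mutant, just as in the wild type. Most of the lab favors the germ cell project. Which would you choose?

You cannot choose yet, because this slide has not ruled out the junctions. Picture chicken wire rolled into a tube. Slice across it and you see a ring of dots. Snip many of its links, slice again, and you still see a ring of dots. Sertoli junctions have that geometry, and ZO1 and occludin can remain together in the broken pieces. You could spend a year on germ cells while overlooking a severe junctional defect.

So look at the face of the wire. Isolate seminiferous tubules, stain them whole for ZO1, and record confocal stacks through the junctional layer. Project the near side alone, and examine several regions per mouse. Wild-type tubules prepared alongside must show connected outlines.

If the mutant outlines are fragmented, junctions remain a candidate, although germ cell loss may itself change the pattern. If they are continuous, gross fragmentation is unlikely, but we don't know how well this detects mild defects. Test sealing with interstitial sulfo-NHS-LC-biotin in separate testes before you set the barrier aside. Then choose your project.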